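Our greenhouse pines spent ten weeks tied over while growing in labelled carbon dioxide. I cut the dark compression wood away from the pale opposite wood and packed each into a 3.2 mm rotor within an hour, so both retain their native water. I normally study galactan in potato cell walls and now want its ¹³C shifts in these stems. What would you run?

What matters here is that your galactan sits in compression wood, where native water still leaves it comparatively rigid and disordered. The mobility-selective INADEQUATE that suits potato will resolve little of it.

Give both rotors the same cross-polarisation proton-driven spin diffusion experiment, with 30 ms mixing. Take cross-sections through galactose C4, at 78.5 ppm for the 4-linked backbone and 69.5 ppm for termini. Subtract the pale wood's cross-sections from the dark wood's after equalising cellulose at 89 ppm. Read each residue from its difference, accepting peaks that hold their position when you adjust the scale.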